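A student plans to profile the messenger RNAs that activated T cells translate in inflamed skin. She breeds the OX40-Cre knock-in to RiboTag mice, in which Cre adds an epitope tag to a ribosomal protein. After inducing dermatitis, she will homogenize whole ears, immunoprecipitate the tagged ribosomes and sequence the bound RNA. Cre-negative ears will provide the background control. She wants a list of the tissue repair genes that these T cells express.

**Whose ribosomes will she collect?**

She should expect both T cell and keratinocyte ribosomes, because OX40-Cre also recombines extensively in healthy epidermis and hair follicles.

**Will her control correct this?**

It will not. Cre-negative ears lack the tag in both populations, so keratinocyte transcripts will look specifically enriched.

**What should she do?**

She should transplant OX40-Cre RiboTag marrow into irradiated, congenically marked, Cre-negative hosts, wait eight to twelve weeks, and confirm chimerism before inducing dermatitis. Transferring purified T cells into Cre-negative hosts also leaves the epidermis untagged.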